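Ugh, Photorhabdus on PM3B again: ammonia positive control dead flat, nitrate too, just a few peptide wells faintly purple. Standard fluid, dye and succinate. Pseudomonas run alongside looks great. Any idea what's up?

Most likely two things: standard IF-0a fluid can inhibit Photorhabdus, and strains may not use inorganic nitrogen, so flat ammonia and nitrate are unsurprising. Use glutamine or glutamate as your positive control. The Pseudomonas result largely clears the plates and reagents.

I would work through the causes in this order:

1. Replace IF-0a with ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) and 1× Dye Mix A. Adjust cells to 85% transmittance, then dilute 1:100.
2. Succinate may be a poor carbon source for your strain, with peptides providing a little carbon instead. Use 20 mM mannose, or try 10 to 20 mM glucose.
3. The cells may be stressed. Use fresh primary-form colonies, grown in the dark on LB with 0.1% pyruvate, and run at 28°C for 48 to 72 hours.
4. If signals stay weak, try B vitamins including nicotinate and p-aminobenzoate, or about 0.005% yeast extract, kept low because they also supply nitrogen. If only yeast extract helps, PM5 can help identify the requirement.

The inhibition may not hold for every strain, so before using another PM3B, compare M9 with IF-0a in an ordinary 96-well plate, with identical dye, cell density, mannose and 0.05% Casamino Acids. Weaker color in IF-0a implicates the fluid. Add a dilute LB well to check that the cells can reduce the dye.

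Then omit Casamino Acids, as you will for PM3B, and check that glutamine clearly beats no nitrogen.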